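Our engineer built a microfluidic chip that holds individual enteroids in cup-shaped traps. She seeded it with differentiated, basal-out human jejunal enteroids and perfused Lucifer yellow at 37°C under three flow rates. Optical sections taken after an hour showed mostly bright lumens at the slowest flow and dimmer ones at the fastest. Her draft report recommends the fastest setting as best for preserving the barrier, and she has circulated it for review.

The recommendation may favor the most damaging setting. It assumes that dye reaches the lumen only by leaking in. However, these enteroids can actively secrete Lucifer yellow into their closed lumens, probably using the apical pump BCRP. Tight enteroids then glow, while those with open junctions lose what they pump. The comparison should be repeated as a retention test.

First, verify basal-out polarity with actin staining. Record small, round, thin-walled specimens separately, as they may lack mature junctions.

Next, load every chip at the same gentle flow with 100 µM dye at 37°C. Allow roughly 30 minutes, refined by a preliminary time course showing where the signal levels off. Call the end of loading time zero.

Switch to the test flows, keeping dye and calcium in the perfusate, and image about 40 enteroids per setting repeatedly for 90 minutes. For each, calculate R as luminal intensity over intensity in the neighboring channel. Retention is R(t)/R(0).

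Then perfuse EDTA in excess of the divalent cations and image 30 minutes later. R should collapse toward one. Choose a retention threshold that separates untreated, gently perfused controls from EDTA-treated ones, and count an enteroid as intact only when it shows loading, retention and release. Failure to load could reflect either a leak or low transport.

The chip makes two further checks easy. Perfuse dye-free medium after loading and follow background-subtracted luminal signal as a fraction of its initial value, since continued uptake can compensate for a small leak. Also load one channel with Ko143, a BCRP inhibitor, to probe the mechanism.

Findings differ between laboratories, and the case for accumulation rests on little data. She should confirm it off the chip with this culture before relying on it. If it holds, the flow to recommend is one that preserves retention.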